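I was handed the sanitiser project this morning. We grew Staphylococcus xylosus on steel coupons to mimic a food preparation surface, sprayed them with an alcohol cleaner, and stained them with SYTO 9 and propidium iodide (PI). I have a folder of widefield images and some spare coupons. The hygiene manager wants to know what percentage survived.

My green count needs checking. SYTO 9 also binds the cell perimeter, where PI cannot displace it, so damaged cells apparently emptied of nucleic acids become PI-negative green rings. Widefield blurs these into dots that look live. Unless extracellular PI staining is substantial, I can report green as maximum survival and red as minimum damage.

I'll image the spares by structured illumination, count hollow rings as damaged, and plate for viability. The evidence is mostly from ethanol-treated S. aureus and labs disagree, so I must see whether my organism forms rings at all.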